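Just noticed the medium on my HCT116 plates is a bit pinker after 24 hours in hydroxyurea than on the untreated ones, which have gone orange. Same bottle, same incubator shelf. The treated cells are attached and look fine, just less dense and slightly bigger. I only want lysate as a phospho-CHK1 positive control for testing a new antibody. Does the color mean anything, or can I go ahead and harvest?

Go ahead and harvest. That color difference is just what you'd expect: the untreated cells kept dividing and acidified their medium, turning the phenol red orange, while hydroxyurea stalled the others in S phase, leaving fewer cells to make acid. Arrested cells keep growing without dividing, which is why they look bigger.

Take the plates straight from hydroxyurea onto ice, since the signal can fade once the drug is washed out. Rinse with cold PBS and scrape into RIPA with protease and phosphatase inhibitors, about 300 to 500 µL per 10 cm dish. Lyse the untreated plates alongside as your negative control, and load equal protein, around 20 to 30 µg, because the densities differ. Use 5% BSA in TBST for the antibody unless the datasheet says otherwise.

For Ser345 or Ser317, expect a band near 56 kDa that is much stronger in the treated lane. Probe for total CHK1 too, as it can drop after a long treatment, and freeze the spare lysate in single-use aliquots at -80°C for future blots.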